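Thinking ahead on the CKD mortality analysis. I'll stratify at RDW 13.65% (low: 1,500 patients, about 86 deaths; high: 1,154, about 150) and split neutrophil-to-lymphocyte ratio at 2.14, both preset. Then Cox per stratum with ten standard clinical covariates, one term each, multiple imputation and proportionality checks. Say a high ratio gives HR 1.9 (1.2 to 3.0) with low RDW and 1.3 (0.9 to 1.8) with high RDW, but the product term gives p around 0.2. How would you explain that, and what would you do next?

Each stratum's interval tells you whether its hazard ratio is distinguishable from 1. The product term asks whether the two hazard ratios differ from each other, and that comparison carries the uncertainty of both. Your log hazard ratios are about 0.64 and 0.26, with standard errors of roughly 0.23 and 0.18. Their difference is 0.38 with a standard error near 0.29, which gives p around 0.2. So the results agree perfectly well.

I did wonder about overfitting in the low-RDW model, with 86 deaths for 11 terms, or about 7.8 each. But to manufacture a hazard ratio of 1.9, it would take something like very sparse categories or data-driven selection. With preset cut-offs and standard covariates, I'd expect bias of roughly a few percent in the coefficient, far below its sampling error, so I'd keep the model.

The explanation is that a high ratio is associated with mortality in the low-RDW group, while the high-RDW estimate points the same way and is compatible with a similar effect. You haven't established that RDW modifies the association, nor excluded it, since the ratio of hazard ratios is about 1.5, with an interval of roughly 0.8 to 2.6.

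Next, fit the whole cohort with RDW as a stratification factor and report the common hazard ratio, probably near 1.5. Present both stratum estimates and the interaction interval alongside it.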